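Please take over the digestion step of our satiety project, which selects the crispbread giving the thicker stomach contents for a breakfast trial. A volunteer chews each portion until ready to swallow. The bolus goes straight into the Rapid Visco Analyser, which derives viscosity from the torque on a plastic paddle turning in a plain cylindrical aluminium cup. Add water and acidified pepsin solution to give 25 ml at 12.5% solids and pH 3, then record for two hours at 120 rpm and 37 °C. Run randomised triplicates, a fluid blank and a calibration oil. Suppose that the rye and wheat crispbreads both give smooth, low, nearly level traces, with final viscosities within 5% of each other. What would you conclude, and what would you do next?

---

Matching traces suggest equally thick digests, but torque represents bulk viscosity only if the sample is being sheared between paddle and wall. Each cup holds about 3 g of solids, introduced as a chewed lump. A lump breaking up should produce an irregular early signal, followed by drift as particles hydrate and fibre dissolves. Smooth, level traces from both breads show no sign of that process.

Salivary amylase could have thinned the starch. However, it is largely inactivated at pH 3, and continued action inside a dispersing bolus should produce a falling trace. Digestion during chewing would still leave particles and rye's arabinoxylans, which are known to be viscous. This seems an incomplete explanation.

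An instrument fault would show in the calibration oil, assuming that reads correctly. Genuinely thin suspensions near the torque floor remain possible, although they too should have passed through a visible breakup phase.

Alternatively, the bolus never dispersed. Chewing makes a cohesive, sticky mass, nothing in the method breaks it apart, and the plain cup has no baffles to stop it rotating. It could lodge on the paddle and ride round for two hours, leaving mostly watery liquid sheared at the wall. That would give low, smooth, similar readings for either bread. Triplicates would reproduce the error, and neither oil nor blank would expose its cause. This is the best fit to the traces, though it remains a suspicion until the contents are seen.

The next step is to rerun one bolus of each bread, stopping after a few minutes to lift the paddle and see where the solids are. If they are clumped, the comparison should be repeated with every bolus gently dispersed in the acidified fluid by a fixed procedure before recording. If they are already evenly suspended and read close to the blank, the instrument is too insensitive to rank them.

For now, the 5% agreement should not be reported as equivalence, and neither crispbread should be selected, because the instrument may have measured only the liquid around the food.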